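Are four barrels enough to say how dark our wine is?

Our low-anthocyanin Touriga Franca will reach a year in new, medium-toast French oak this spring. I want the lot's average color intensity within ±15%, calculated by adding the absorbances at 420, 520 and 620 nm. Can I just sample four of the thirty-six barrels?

Sampling four barrels is standard, and it falls short for free pigments measured by the Somers–Evans anthocyanin assay. In your kind of wine and oak, those vary roughly 30–50% between barrels at one year, so ±15% can take dozens.

You're measuring color intensity, though, which varies about a tenth as much in that same wine. Choose four barrels randomly, read each clarified sample, and calculate their mean and standard deviation, s. Your 95% interval is the mean ± 1.59 × s, typically around ±5–8%. Go ahead with four.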